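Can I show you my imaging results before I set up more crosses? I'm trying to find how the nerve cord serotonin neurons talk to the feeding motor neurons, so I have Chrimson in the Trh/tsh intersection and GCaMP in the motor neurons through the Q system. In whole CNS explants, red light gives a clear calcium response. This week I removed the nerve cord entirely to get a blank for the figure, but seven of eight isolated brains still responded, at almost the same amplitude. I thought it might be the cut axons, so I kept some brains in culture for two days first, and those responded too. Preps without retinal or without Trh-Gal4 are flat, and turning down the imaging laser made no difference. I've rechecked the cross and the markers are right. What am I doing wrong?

Probably nothing. Your blank suggests that Chrimson is also expressed in the brain. The Trh/tsh flip-out can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells may be sugar-responsive ones, judging by position, so they could plausibly drive your signal. The controls show that the response needs Trh-driven Chrimson, and two days in culture makes cut axons unlikely.

- Stain for Chrimson's tag and serotonin first, in several fresh and cultured brains. Look for cell bodies, especially in the SEL and PLP clusters and among the motor neurons themselves, and for surviving ascending axons.
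- Test flies lacking only the tsh component. A response means the intersection leaks.
- If brain cells are labelled, try a split-Gal4 or adult-restricted flipping, since even transient developmental tsh expression could label them permanently. Then stain again.

Hold off on more mapping crosses, since the nerve cord's contribution is now unproven. You can test it with your current flies by illuminating only the cord, before and after cutting the neck connective.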